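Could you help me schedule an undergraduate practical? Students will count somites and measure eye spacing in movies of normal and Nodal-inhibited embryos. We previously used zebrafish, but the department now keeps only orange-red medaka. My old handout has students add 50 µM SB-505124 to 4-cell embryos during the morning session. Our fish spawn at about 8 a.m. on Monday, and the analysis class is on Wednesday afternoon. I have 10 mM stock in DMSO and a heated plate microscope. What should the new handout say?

The essential change is to move dosing to Monday afternoon. Medaka that meet this inhibitor before becoming blastulae fall apart, so the morning addition that worked in zebrafish would probably leave your class with nothing to measure. Nobody knows the cause. You also need only about a seventh of the old concentration, despite the tough chorion.

Give the students these instructions.

1. On Monday morning, separate the clustered eggs with forceps without removing their chorions.
2. Place them in 24-well plates at 28 °C in 17 mM NaCl, 0.4 mM KCl, 0.27 mM CaCl2 and 0.65 mM MgSO4. Add no inhibitor yet.
3. Between about 2 and 4 p.m., look for blastulae, stages 10–11. Trust the microscope over the clock, and put younger embryos aside. Finish dosing before gastrulation, because by then Nodal will have acted.
4. Prepare 7.5 µM inhibitor. The stock volume is final volume × final concentration ÷ stock concentration, so 20 mL takes 15 µL of 10 mM stock. Make control medium with the same amount of DMSO.
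5. Replace the liquid in each well with 1 mL of the appropriate solution, and do not wash it out.
6. Capture a frame every 5 minutes at 28 °C from about 4 p.m. on Monday until 5 a.m. on Wednesday.
7. Score the late segmentation frames, since the yolk, oil droplets and filaments obscure earlier changes. Look for absent somites, a severely malformed central nervous system and, in many embryos, a single eye. Tally disintegrated embryos in their own column.

Rehearse before term, because this recipe has limited support and your strain could behave differently. If only the treated eggs break up, first check how old they were at dosing. If they stay whole but look nearly normal, adjust the concentration and retain the blastula start.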